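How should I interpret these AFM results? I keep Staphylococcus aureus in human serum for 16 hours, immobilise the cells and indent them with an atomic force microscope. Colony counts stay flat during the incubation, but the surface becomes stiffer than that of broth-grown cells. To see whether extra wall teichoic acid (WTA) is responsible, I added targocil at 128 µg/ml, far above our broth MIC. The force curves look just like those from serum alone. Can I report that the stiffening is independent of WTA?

Not yet, because your treated cells may still have gained WTA. Targocil blocks export through TarG, but in serum it can leave D-alanylated WTA above broth levels even at your dose. Your MIC describes dividing cells, and force curves do not identify a polymer.

Set up separate serum cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, present throughout. Both inhibit the first enzyme, TarO, and can prevent the rise. You need them to agree because tunicamycin can also affect peptidoglycan. Include broth and serum-only controls, use one serum batch, and check viability by plating.

Split each culture between the microscope and a WTA extraction from equal cell numbers. Quantify polymer on an alcian blue-stained native polyacrylamide gel and D-alanine enzymatically. For each, calculate (inhibitor − broth)/(serum − broth), and interpret stiffness only where both values are near zero. Otherwise, change the dose or drug. Measure peptidoglycan too before crediting WTA with any change.

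The evidence for these doses is narrow, so let your own extracts decide.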